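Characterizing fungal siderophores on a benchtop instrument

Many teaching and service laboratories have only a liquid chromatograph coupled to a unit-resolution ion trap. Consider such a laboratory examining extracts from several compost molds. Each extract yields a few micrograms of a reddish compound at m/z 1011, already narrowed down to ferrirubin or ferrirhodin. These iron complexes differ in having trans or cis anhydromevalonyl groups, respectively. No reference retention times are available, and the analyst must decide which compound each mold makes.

Geometry shows clearly in the fragmentation only after demetalation, so spectra of m/z 1011 will not settle the question. Warm a trial aliquot in water with excess 8-hydroxyquinoline (60 °C, 30 minutes), wash it five times with chloroform, and desalt the aqueous phase on C18. Inject it and target the protonated ligand at m/z 958.5, using roughly 35% normalized collision energy and then settings on either side.

A cis ligand produces a simple ladder at 846, 734 and 622 as its acyl groups depart in turn. A trans ligand produces a crowded spectrum with a prominent 828, formed by expulsion of internal hydroxyornithine with all three acyl groups retained.

The mere presence of 828 is insufficient. This instrument cannot separate hydroxyornithine loss (130.074 Da) from the minor loss of acyl plus water (130.063 Da) in the cis isomer. For trans, expect 828 to exceed about half the base peak, accompanied by 716 and weaker 759 and 629.

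Few compounds have been examined this way. Label assignments as based on MS/MS, and check borderline cases with accurate masses and standards.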